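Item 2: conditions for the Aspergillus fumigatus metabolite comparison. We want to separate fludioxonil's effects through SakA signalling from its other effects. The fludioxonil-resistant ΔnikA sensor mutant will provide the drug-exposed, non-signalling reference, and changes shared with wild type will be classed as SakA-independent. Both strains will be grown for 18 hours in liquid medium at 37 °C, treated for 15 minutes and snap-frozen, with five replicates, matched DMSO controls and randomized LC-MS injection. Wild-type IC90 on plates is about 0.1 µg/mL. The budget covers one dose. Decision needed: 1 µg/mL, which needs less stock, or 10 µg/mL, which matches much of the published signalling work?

Fludioxonil dissolves in water to only about 2 µg/mL at room temperature. Warmer medium and a little DMSO will raise that somewhat, but 10 µg/mL is likely to exceed it, whereas 1 µg/mL should stay dissolved. The higher dose would therefore probably give you much less than ten times the exposure, with the excess forming particles that can lodge in the mycelium, survive harvesting and dissolve in the extraction solvent. That could suppress ionization of nearby metabolites in both strains. Because you classify shared changes as SakA-independent, such artefacts would land directly in one of your biological categories, and neither DMSO controls nor randomized injection would expose them. Matching published nominal doses is a small benefit by comparison.

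The dissolved drug has somewhere else to go, too. It is lipophilic, and an 18-hour culture offers a good deal of membrane to absorb it. Although 1 µg/mL is ten times your plate IC90, that value describes prolonged growth inhibition from a small inoculum, so it doesn't guarantee a full response in established mycelium. Still, uptake into hyphae also delivers the drug to its site of action, and this pathway normally responds within minutes. Extensive degradation in 15 minutes is unlikely, and snap-freezing should limit changes after harvest.

For the final subtraction to work, SakA has to respond in the wild type and remain unresponsive in ΔnikA. Resistance makes the latter plausible, but growth on the drug doesn't strictly establish it. A higher dose could also provoke general stress that reaches SakA by other routes, weakening your reference. The lower dose reduces that risk, although any conclusion about other effects will apply only to that exposure.

Choose 1 µg/mL. Before paying for LC-MS, blot for phosphorylated SakA in both strains, with and without drug, under the planned conditions. Proceed if only the wild type responds. If its response is weak, reduce the biomass per volume and retest; if the mutant also responds, use ΔsakA as the reference instead.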